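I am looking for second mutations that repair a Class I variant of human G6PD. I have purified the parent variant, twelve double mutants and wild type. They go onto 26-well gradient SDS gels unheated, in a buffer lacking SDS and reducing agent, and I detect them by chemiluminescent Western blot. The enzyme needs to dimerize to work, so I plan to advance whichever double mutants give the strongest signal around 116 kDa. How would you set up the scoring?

Score rescue as a return toward the wild-type pattern, which will probably mean less dimer. Working G6PD ends up about seven-tenths monomer on such gels. When structural NADP+ binding fails, the protein can instead remain as a sluggishly migrating dimer with little activity. Picking the strongest dimer signal could select the mutants you have repaired least.

1. Incubate everything at one concentration in one buffer, since ligands and buffer shift assembly. Put wild type, the parent and ideally the defective mutant K403Q on every gel.
2. Check first that your parent shows excess slow dimer. Laboratories have not all obtained the same result, and without that difference this gel cannot report rescue.
3. Resolve the dimer region and measure its upper, middle and lower bands individually, plus monomer, using unsaturated exposures.
4. After background subtraction, calculate band / (upper + middle + lower + monomer) for each.
5. Over at least three independent runs, look for double mutants whose upper fraction falls and whose monomer recovers.

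A normal lane does not prove repair. Follow up with specific activity, thermostability and size-exclusion chromatography to see whether tetramers return.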